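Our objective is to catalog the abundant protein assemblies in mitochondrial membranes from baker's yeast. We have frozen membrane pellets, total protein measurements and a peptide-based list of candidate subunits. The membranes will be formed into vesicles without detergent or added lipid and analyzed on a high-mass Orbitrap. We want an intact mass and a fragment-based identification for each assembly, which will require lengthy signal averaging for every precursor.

We will choose the spray additive according to lipid content. Liposome recipes exclude glycerol and use strong superchargers to disperse up to 1,000 lipids per protein. Natural membranes typically have only tens, and their tendency to aggregate threatens long acquisitions. We will therefore use plain glycerol as both membrane stabilizer and mild supercharger.

Vesicles will be formed by nitrogen cavitation, starting at 750 psi for 20 minutes on ice and targeting 100–200 nm. After 100 kDa filtration, samples will contain 500 mM ammonium acetate, about 300 μg/mL protein and 5% (v/v) glycerol. Surveys will begin with matched 4–5 μm emitters at 1.2–1.5 kV, −160 V desolvation, 300 °C and 5 V in the collision cell.

Support for this formulation is limited to bacterial membranes. We will retain it if, at unchanged settings, it resolves more complexes than a glycerol-free control and sustains about 2,000 microscans.

Assignments will combine electron-capture and collisional fragments with subunit mass and charge balances. Undetected proteins will not be scored as absent, because deeply embedded ones can be missed.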